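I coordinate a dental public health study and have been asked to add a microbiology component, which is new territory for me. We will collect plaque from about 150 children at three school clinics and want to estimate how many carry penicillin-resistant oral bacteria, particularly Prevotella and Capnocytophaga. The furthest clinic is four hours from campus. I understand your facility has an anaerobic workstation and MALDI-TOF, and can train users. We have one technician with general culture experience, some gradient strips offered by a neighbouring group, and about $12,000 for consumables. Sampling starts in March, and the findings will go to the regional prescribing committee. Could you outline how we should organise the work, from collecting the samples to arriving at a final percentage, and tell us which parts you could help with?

I would plate plaque directly onto penicillin agar, then confirm resistance.

1. Settle ethics approval and pilot ten samples by February.
2. Collect plaque into anaerobic transport medium, plating within 24 hours for every clinic.
3. Incubate anaerobically for five days on fastidious anaerobe blood agar with and without 0.5 mg/L penicillin, including control strains. Freeze leftover sample.
4. Identify three to five colony types per child by MALDI-TOF.
5. Confirm with agar dilution and nitrocefin (for beta-lactamase). Strips can miss penicillin resistance, particularly in Capnocytophaga, so if you use them, retest the apparently susceptible isolates by agar dilution or report your percentage as a probable underestimate. Use EUCAST's Prevotella breakpoint, and agree a Capnocytophaga cutoff beforehand.
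6. Divide children with confirmed resistance by children successfully cultured, overall and by genus. Expect roughly ±8 percentage points, and tell the committee this measures carriage rather than treatment failure.

We can help with the pilot, workstation access, MALDI-TOF and technician training. Your $80 per child should cover consumables.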